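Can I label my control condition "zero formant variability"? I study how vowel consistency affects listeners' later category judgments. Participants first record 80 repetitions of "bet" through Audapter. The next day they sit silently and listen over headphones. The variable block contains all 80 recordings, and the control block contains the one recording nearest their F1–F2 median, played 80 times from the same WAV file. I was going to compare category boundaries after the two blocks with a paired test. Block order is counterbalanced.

Yes, the label is right, provided you mean variability between trials. Every control trial is the same waveform, so its formants are identical from one presentation to the next.

Such a label would be doubtful if you were shifting live speech toward a median. Each new utterance would then pass through imperfect formant estimation and filtering, and those errors can leave a substantial share of the natural deviation even at gain 0. You would have to measure the headphone signal to learn how much reduction you had achieved.

Your listeners are silent and hear a stored file, so there is no changing utterance to track or cancel, and no gain to calibrate. Having made the recordings through Audapter does not alter that. The chosen token may lie slightly off the median, but that offset is constant and adds no variability.

Describe how you selected the token, estimate each listener's boundary after each block, and run the paired test as planned. Report the mean difference with its confidence interval.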